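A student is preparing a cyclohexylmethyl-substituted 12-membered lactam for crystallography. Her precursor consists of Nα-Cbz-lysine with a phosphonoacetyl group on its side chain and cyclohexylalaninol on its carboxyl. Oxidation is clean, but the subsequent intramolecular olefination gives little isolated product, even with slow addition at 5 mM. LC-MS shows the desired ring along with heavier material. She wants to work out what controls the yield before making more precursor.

The fraction of aldehyde that cyclizes is roughly k(ring)/[k(ring) + k(loss)], where k(loss) covers decomposition and reaction with other chains. Dilution already limits the latter, so she must raise k(ring).

That rate depends on how often the ends meet and how readily they react on meeting. Secondary amides favor extended chains, so a removable N-2,4-dimethoxybenzyl (Dmb) group on either amide could increase encounters. The central amide seems the natural hinge, but its nitrogen adjoins the aldehyde's α-carbon. Bulk there can make encounters unproductive and stop closure altogether. The lysine ε-nitrogen offers the benefit without crowding the aldehyde, so Dmb goes there.

This choice fixes the order of steps. She should first reductively aminate Nα-Cbz-lysine using 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Phosphonoacetylation, coupling, oxidation and dilute olefination follow. Finally, 9:1 TFA/thioanisole at 50 °C for four hours strips Dmb and Cbz.

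This mechanism is inferred from sparse evidence, so she should confirm on a small batch that monomer increases.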